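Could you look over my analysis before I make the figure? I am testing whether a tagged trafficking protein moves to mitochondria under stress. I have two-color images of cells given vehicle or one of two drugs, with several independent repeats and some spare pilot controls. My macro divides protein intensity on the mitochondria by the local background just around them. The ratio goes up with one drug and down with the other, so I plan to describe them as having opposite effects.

Hold off on that description, because both drugs could be recruiting your protein. Trafficking proteins can accumulate in puncta just outside mitochondria, exactly where your macro samples background. Their arrival would then lower your ratio. The pattern can also depend on the drug: Ral GTPases tend to sit alongside mitochondria after CCCP but encircle them after valinomycin.

Your most useful move is to trace both channels along lines crossing mitochondria in each group. Plot the macro's numerator and denominator separately too. If the peaks always coincide, an overlap measure is fine. If they are offset anywhere, reanalyze every group for proximity. Switching to Manders or simply dropping the denominator would still leave the neighboring protein uncounted.

For that reanalysis, run median and top-hat filters and convert each channel to a binary mask. Move a square window across the image, recording mitochondrial area m, protein area p and combined area u, with shared pixels counted once. Give each position the value min(m/p, p/m) × (m + p)/(2u), or zero if a channel is absent. Average the nonzero values and use one mean per repeat and condition for statistics.

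Settle the window size on your spare controls first. Start at 4 pixels, keep doubling up to the width of a cell, and commit to whichever size distinguishes them best. Choosing it from your figure data would exaggerate significance.

Then challenge the answer. See whether it survives different thresholds and whether the groups lose different numbers of windows. Stressed mitochondria may bunch near the nucleus, so also ask whether real puncta lie closer to them than puncta scattered randomly through the same area. That check matters because the index itself has limited validation.

If proximity rises, describe accumulation near mitochondria, leaving contact and insertion open. Call a drug negative only when proximity is unchanged too and an independent readout shows that it worked.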